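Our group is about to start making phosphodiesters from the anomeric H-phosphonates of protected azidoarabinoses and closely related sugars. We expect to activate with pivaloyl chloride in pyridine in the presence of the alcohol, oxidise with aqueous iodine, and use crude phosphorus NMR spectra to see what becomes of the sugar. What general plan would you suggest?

Phosphorus spectra cannot show sugar that has lost its phosphorus. With axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate and octanol, pyridine can take over the anomeric position, giving a major pyridinium by-product you would miss.

Use the less nucleophilic 2,6-lutidine throughout. For octanol, couple with 4 equivalents of alcohol and 4.5 of pivaloyl chloride in dry lutidine (2.4 mL per 0.1 mmol) for about a day at room temperature. Oxidise with 1.5 equivalents of iodine in 50:1 lutidine/water (0 °C, one hour). That sugar typically yields 30–40%, not a proven improvement on pyridine. Make this your starting procedure.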